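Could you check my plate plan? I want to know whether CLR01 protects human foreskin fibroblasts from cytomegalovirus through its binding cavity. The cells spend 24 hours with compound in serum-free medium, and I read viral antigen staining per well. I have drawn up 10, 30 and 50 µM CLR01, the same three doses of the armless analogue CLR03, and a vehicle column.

Find out how much CLR03 your cells tolerate first. Under these conditions it can reduce viability above 16.7 µM, while CLR01 should be tolerated at 50 µM. Damaged control wells stain less, making real protection look nonspecific. That threshold rests on little evidence, so titrate both compounds on uninfected cells under your assay conditions, requiring 90% of vehicle by MTT and nuclear count. Match doses only where both pass, probably 5 and 15 µM. Compare 30 and 50 µM CLR01 with vehicle, with viability alongside, and report cavity dependence there as untested.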